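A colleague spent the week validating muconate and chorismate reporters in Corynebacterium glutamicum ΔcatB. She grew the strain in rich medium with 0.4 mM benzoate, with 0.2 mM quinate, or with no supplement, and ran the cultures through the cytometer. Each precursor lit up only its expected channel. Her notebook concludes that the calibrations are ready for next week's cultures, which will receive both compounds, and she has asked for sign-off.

Most people would start with these same controls, but they miss quinate's ability to amplify the benzoate response without becoming muconate. Even 0.1 mM can matter. Before sign-off, rerun them alongside a combined feed, with biological replicates. From mean muconate fluorescence, calculate E = (F_both − F_quinate)/(F_benzoate − F_none). Independence gives 1, but expect more here, by an amount she must measure. To remove the enhancement, delete qsuB, which diverts quinate carbon to protocatechuate. Then repeat all four conditions and recalibrate both reporters, since the chorismate response can rise.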